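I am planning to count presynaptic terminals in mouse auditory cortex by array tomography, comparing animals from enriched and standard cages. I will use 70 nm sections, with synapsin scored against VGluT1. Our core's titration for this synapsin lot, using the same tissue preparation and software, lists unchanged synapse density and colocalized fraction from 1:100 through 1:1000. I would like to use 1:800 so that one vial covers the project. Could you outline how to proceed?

Counts like yours arise when software finds a synapsin punctum close to a reference punctum in aligned sections. Those matches yield two numbers, which are the detections per volume and the fraction of synapsin puncta that have a partner.

Dilution is a concern when the first number falls while the second holds. Some validated glutamate receptor antibodies behave that way in mouse cortex, so a steady fraction alone would not justify using less. Your core's titration covers density as well, for the same lot, preparation and software. Because 1:800 lies inside the range where both hold, it should cost you almost no detections, and you can follow the ordinary procedure.

1. Prepare synapsin at 1:800, and keep VGluT1 at the core's established dilution. Put animals from both housing groups in every staining batch so that batch differences do not look like housing effects.
2. Include the routine section without synapsin antibody, which should give few detections.
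3. Image the same cortical layers with identical settings, and align the serial sections.
4. Score with the settings the core used for its titration. One workable scheme turns each channel into foreground probability from its own mean and standard deviation, searches a 0.6 × 0.6 µm window for neighboring puncta, and thresholds the resulting probability map at 0.9.
5. Displace the VGluT1 channel by a few micrometres and score again to estimate coincidental matches.
6. Divide detections by the imaged volume. With VGluT1 as the reference, you are counting excitatory terminals, so inspect any stack that comes out far above about one per cubic micrometre.
7. Average the stacks within each mouse, and compare housing groups with the animal as the unit of analysis.

You do not need another dilution series. Aliquot the vial and stain the whole project at 1:800.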